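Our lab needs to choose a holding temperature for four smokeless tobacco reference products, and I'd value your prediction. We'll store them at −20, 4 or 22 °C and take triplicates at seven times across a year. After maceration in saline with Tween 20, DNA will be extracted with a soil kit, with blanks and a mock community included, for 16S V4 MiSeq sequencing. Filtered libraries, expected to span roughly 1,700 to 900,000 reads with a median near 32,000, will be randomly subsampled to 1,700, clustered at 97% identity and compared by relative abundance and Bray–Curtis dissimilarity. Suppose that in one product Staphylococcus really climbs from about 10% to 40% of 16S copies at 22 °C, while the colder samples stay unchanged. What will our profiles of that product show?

Let's start with what we measure, which is each taxon's share of amplifiable 16S copies. Cutting a median library from 32,000 reads to 1,700 discards about 95% of it, so could we lose the change? At 10% we expect 170 Staphylococcus reads, and at 40% we expect 680. The sampling errors are roughly 0.7 and 1.2 percentage points, against a 30-point rise. We will miss rare taxa, but random subsampling preserves expected proportions and cannot hide this shift.

What else could give or mask the signal? DNA from dead cells and tobacco organelles can add to the denominator, and loss of other DNA could raise the Staphylococcus share without growth. Here, though, the rise is already specified as a share of 16S copies, so these mainly affect its interpretation. Extraction bias could shift the exact percentages, but a bead-beating soil kit should recover staphylococci adequately, and the mock community helps check that. With no real change, we would see all three temperatures overlapping within replicate scatter.

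We should therefore see Staphylococcus climb from roughly 10% to roughly 40% at 22 °C, probably in one or a few OTUs, while the −20 and 4 °C profiles stay near baseline. The other taxa will collectively shrink to about two-thirds of their starting share. Bray–Curtis dissimilarity between late warm samples and baseline or cold samples should reach about 0.3, or somewhat more with sampling noise. That supports holding this product cold, with no distinction between 4 and −20 °C on this measure.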